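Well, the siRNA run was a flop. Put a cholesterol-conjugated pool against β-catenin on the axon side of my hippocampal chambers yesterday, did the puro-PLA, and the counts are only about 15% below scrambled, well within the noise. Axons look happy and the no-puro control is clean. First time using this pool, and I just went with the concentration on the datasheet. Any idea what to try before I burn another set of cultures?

My best bet is that one day was too short. Cholesterol-conjugated siRNAs escape endosomes slowly and often need 48 to 72 hours, so I wouldn't write off the pool yet.

1. Extend the treatment to 72 hours, maintaining the volume difference between compartments daily. If you have treated chambers left unfixed, just let them run.
2. The dose may also be too low. Try half, one and two times the datasheet concentration against scrambled on spare ordinary wells, then run β-catenin RT-qPCR at 72 hours. Look for roughly 70% knockdown. Serum and albumin can reduce uptake, so include a well with less B-27 if you use it.
3. If the pool works there, check axonal mRNA by smFISH in one chamber pair. Unchanged mRNA suggests poor axonal uptake or replenishment from the soma. Treating both compartments should help, although the knockdown is then no longer axon specific.
4. If the mRNA falls but the PLA doesn't, suspect the β-catenin antibody, which your no-puro control doesn't validate. Check that 40 µM anisomycin suppresses the signal, and try a knockout-validated antibody.
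5. Look for dots in the cell bodies on your existing slides. If puromycin reached them, some axonal signal may be somatic protein that axonal siRNA won't remove, though this may be minor for β-catenin. Pulse only the axon side, kept at the lower fluid level.

Do the qPCR pilot before committing more chambers. If the pool fails even there, switch pools, or use lentiviral shRNA if you only need to prove specificity. Don't judge success by total β-catenin staining, because existing protein can outlast the mRNA.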